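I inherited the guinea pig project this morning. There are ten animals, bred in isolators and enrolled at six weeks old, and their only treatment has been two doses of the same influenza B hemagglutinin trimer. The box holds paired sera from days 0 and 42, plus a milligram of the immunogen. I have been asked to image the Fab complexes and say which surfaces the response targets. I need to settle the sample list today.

Could any of these antibodies have been primed by a different hemagglutinin? That would matter, because recalled Fabs can drop off a vaccine antigen during purification while remaining visible on an older strain. But these animals come from isolators and have met just one hemagglutinin, so I have no earlier exposure to represent.

The immunogen alone will do. I'll prepare twenty complexes, one per bleed, purify and stain them on the same schedule, and compare days within each animal. I'll record new sites as elicited and the remainder as undetected.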